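The method I've been reading about is meant to tell clonal apple seeds from sexual ones, by how closely each embryo's DNA matches its mother's. Oddly, some trees score low even against their own DNA, and the reason is unknown. Under a cutoff taken from related trees, their real clones get labelled outcrossed.

What I take from this is that a boundary drawn around familiar positives can misfile a whole group, and only independently identified members of that group will expose it.

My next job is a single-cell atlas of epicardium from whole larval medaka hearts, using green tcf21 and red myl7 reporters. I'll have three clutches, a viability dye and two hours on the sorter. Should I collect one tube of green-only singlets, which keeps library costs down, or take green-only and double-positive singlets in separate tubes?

The single tube assumes that all epicardium fits the familiar description. My red boundary would be the borrowed cutoff, and any faintly red epicardium would be the low-scoring trees, missing from the atlas without a trace.

There's reason to suspect this. In 96-hour zebrafish with tcf21:NLS-EGFP and myl7:mCherry-CAAX, some ventricular epicardial cells are weakly red, so strict gating depletes the ventricle and probably over-represents the outflow tract. That is unexplained too, and I can't assume it holds in medaka.

Apple workers can resequence the mother, but my independent evidence must be anatomy. I'll plan on two tubes, and first count double positives by region in single confocal sections of intact, stage-matched hearts. If they're epicardial, I'll sequence both tubes, compare the sorted fraction with the imaged one, and use sarcomeric transcripts to flag real doublets.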